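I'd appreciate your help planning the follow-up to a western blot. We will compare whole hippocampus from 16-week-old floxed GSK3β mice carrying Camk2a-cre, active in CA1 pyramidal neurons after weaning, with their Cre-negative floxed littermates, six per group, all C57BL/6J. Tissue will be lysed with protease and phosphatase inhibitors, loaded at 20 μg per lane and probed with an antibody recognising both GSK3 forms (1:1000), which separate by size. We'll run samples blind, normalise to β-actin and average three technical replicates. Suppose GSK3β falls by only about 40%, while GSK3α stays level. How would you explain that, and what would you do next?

The deletion targets CA1 pyramidal neurons, whereas the lysate also contains CA3, dentate gyrus, interneurons, glia and incoming axons. Their GSK3β appears in both groups but does not cancel in the ratio: it sets a floor. If targeted cells supply roughly 40% of hippocampal GSK3β, complete deletion gives the observed fall. Any recombination beyond CA1 would contribute too.

The groups also differ in carrying Cre. To explain the result, Cre itself would have to remove a large share of hippocampal GSK3β while sparing α, which is far less plausible than deletion of the floxed gene. A shift in actin would not cancel between genotypes either, but it would move both normalised isoforms together. Level α in the same lanes argues against that and against substantial loading error.

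The likeliest explanation is efficient deletion diluted by untargeted cells, with no detectable α compensation in bulk tissue. Next, stain sections from both genotypes with a GSK3β-specific antibody plus NeuN or GSK3α, and count β-negative neurons in CA1, CA3 and dentate gyrus. Most CA1 pyramidal cells should lack β. A blot of microdissected CA1 should show a larger, though still incomplete, reduction.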